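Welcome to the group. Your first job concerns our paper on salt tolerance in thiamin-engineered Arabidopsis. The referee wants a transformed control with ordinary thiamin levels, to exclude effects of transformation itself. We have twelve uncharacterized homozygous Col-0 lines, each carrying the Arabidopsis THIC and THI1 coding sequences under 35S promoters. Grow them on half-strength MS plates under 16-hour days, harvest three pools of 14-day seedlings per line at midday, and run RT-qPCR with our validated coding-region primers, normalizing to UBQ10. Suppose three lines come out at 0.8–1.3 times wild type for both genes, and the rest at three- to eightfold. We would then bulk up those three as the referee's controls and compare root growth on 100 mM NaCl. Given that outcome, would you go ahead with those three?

The referee asked for ordinary thiamin, so we need to ask whether ordinary transcript levels guarantee it. The measurement itself looks sound. We have validated primers, replicate pools and a reasonable reference gene, and a fixed harvest time keeps the daily rhythm of THIC from adding scatter. Three silent lines among twelve would also be unremarkable with 35S constructs.

But reading 1.0 as a silent transgene assumes that the native gene's contribution stays fixed. Native THIC has a riboswitch in its 3′ untranslated region, which lowers its transcript when thiamin diphosphate rises. Our transgene carries the coding sequence, so it should escape that control, and our primers count both messages together. A modestly active transgene could therefore raise thiamin, suppress native THIC and leave the total near wild type. Also, 35S does not follow the native rhythm, so a match at midday need not hold around the clock.

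Does normal THI1 rescue the inference? It helps, since both branches of the pathway supply thiamin. However, native THI1 is abundant, so a real transgene contribution could hide within a 1.3-fold reading. These lines may well be ordinary, but we have not shown it. If they have extra thiamin and tolerate salt, we could wrongly blame transformation for our paper's main effect. Primers specific to the transgene would clarify expression, but would still leave the referee's criterion unmeasured.

So we should treat the three as candidates and hold off on the salt comparison. While the seed bulks, we measure thiamin and its phosphates by thiochrome HPLC, alongside Col-0 and a high expresser, all grown on thiamin-free half-strength MS. We then use only lines that match Col-0. We cannot predict how many will pass, but we can be confident that the qPCR alone does not qualify them.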